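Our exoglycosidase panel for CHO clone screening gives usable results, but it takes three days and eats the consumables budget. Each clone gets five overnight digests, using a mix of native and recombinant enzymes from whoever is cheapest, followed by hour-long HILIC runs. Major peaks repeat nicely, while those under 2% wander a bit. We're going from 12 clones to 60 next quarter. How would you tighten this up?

I'd stop sequencing every clone. CHO clones making the same protein mostly produce the same glycans in different proportions, so run the full panel once on a representative pool, confirm the assignments by LC-MS if available, and build a GU library. Then screen each clone with one undigested run. Reserve digests for finalists and anything with a new peak or shoulder. Full panels on the pool and five clones would take 30 digests instead of 300.

If a selection criterion depends on overlapping peaks, add just the digest that resolves them. For a heavily sialylated product, that will often be sialidase. For an antibody, check that Man5 and the afucosylated species separate from their neighbours.

Next, shorten the chromatography. With UHPLC, a 1.7 µm amide column, 2.1 by 150 mm, at about 0.4 to 0.5 mL/min and 60 °C is a good starting point for a 25 to 30 minute method. Sixty clones then need roughly 30 hours plus standards. On conventional HPLC, trim the empty parts of the gradient but preserve re-equilibration. Prepare samples in 96-well plates, and consider rapid labelling kits only if time matters more than cost.

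Settle on one supplier per enzyme, preferably recombinant, and buy one lot for the quarter. Units, linkage specificities and side activities differ between products, so bargain substitutions can change your results. If you use bovine kidney fucosidase, check that the lot leaves an afucosylated G0 standard intact, since trace glucosaminidase may remove GlcNAc overnight and mimic fucose loss. Use 10 µL reactions in well-sealed tubes, and compare two and four hours against overnight on your pool before shortening incubations.

Some wander below 2% is normal. Compare six injections of one vial with six independent preparations: scatter in both points to signal or integration, while scatter only in the preparations points to handling or digestion. Fix the integration settings, set a quantitation limit where the CV reaches about 20%, and run the pool and ladder every 10 to 12 samples.

Before scaling up, put your current 12 clones through the new workflow and check that you would pick the same winners.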